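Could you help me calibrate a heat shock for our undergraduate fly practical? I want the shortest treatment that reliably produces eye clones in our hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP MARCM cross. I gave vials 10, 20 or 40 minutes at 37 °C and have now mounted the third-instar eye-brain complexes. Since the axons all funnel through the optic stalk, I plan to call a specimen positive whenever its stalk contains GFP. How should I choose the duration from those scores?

The stalk you plan to score also carries Bolwig's nerve, the larval optic nerve, which should glow in this genotype despite Tub-Gal80. Even clone-free specimens would therefore look positive, making every duration seem successful.

Ignore the bundle that runs across the disc from the mouth-hook side into the brain. Call a specimen positive only when axons arise from green cell bodies within the disc, then choose the shortest shock giving enough positives. The nerve's labeling is only thinly documented, so add an unheated vial to verify it and show your students.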